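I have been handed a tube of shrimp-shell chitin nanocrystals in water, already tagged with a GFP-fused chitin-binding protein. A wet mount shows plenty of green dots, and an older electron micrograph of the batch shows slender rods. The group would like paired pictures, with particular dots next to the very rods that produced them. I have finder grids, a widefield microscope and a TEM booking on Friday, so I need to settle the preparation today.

Two images can be matched particle by particle only if the particles stay put between them. Mine will pass from water into a vacuum, and a drying drop drags loose rods around and gathers them into clumps. Alignment beads cannot undo that, since each rod moves its own way. Drying first would cost much of the GFP signal, and starting with TEM would damage the sample. I therefore need to set the rods in gelatin before either picture, which should keep them apart and glowing while leaving them visible to electrons.

1. I will dilute the tagged rods to 0.002 mg/mL and mix them with an equal mass of 2% gelatin, making 1%.
2. I will warm this at 45 °C for 15 minutes and let it return to room temperature.
3. I will leave 5 µL on a Formvar/carbon finder grid for 2 minutes, then blot.
4. I will image promptly through the GFP filter, mapping landmarks at 10× and recording dots with the 40×/0.95 air objective. The bars can give background, so I will work within the openings.
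5. Once the grid is dry, I will revisit those places by TEM. I will neither rinse nor stain it, because rewetting could shift the rods.

A pair counts only if the surrounding dots and rods form the same pattern. Light resolves about 200 nm at best, so TEM must tell me whether a dot is one rod. Overlapping dots call for more dilution, and murky micrographs call for more blotting.

The support for this recipe is slim and comes from cellulose, so I should try one chitin grid first and check that my tag survives warming. I also want a gelatin-only blank. Any dimensions will come from a separate, negatively stained grid without gelatin, since embedded rods may measure longer.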